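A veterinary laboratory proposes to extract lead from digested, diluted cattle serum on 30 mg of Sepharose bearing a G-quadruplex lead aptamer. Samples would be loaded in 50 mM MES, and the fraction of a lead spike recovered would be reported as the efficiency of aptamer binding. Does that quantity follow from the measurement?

The telling detail is MES, in which control DNA also retains lead. An eluate contains whatever survives washing, whether held by the aptamer's site or elsewhere. Thus recovery, R = (spiked amount found − unspiked amount found)/amount added, is roughly S + B, the sequence-dependent and background shares.

One measurement cannot fix two unknowns. A poly-T cartridge estimates B, giving S ≈ R(aptamer) − R(control). For R to reflect recognition, B must be small.

In clean solution, 5 mM MgCl₂ alone at pH 6.0 brings B down to about a tenth, perhaps by blocking nonspecific sites. Therefore condition with 5 mL, load 1 mL of digest adjusted to that medium, and rinse with five 1 mL portions, all at 4 °C. To count the bound lead, release it at room temperature with three 250 µL volumes of 1 mM EDTA, pH 6.0, resting each for seven minutes.

Serum could change both B and selectivity, so spike the digest itself with 30 ng each of lead and likely interferents, expecting copper in the eluate. Accept the extraction if R(aptamer) is about 0.7–0.8, with R(control) and the other interferents below about 0.15.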